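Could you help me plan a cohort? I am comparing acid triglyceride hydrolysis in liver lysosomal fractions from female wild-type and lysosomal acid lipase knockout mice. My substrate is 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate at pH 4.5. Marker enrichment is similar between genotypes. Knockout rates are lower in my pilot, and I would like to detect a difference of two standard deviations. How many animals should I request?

An ordinary power calculation will serve you well. I would hesitate if the triolein were dispersed in phosphatidylcholine alone, because lysosomal acid lipase works poorly on that surface and other acid lipases can make knockout liver appear normal. Your mixture already supplies two negatively charged phospholipids, so the enzyme has the activators it needs. Carry on with it.

Use n = 16(SD/Δ)² + 1 per genotype, where Δ is the difference you want to detect and SD is the standard deviation between animals. With Δ equal to two standard deviations, that gives five mice per group for roughly 80% power at the usual 5% significance level. Pilot estimates of scatter are imprecise, so requesting one or two extra per group is reasonable.

Assay both genotypes together with equal protein and detergent, subtract the blanks, and average technical replicates to give one value per mouse. Compare the groups with Welch's t test, and report the difference in absolute units with its confidence interval.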